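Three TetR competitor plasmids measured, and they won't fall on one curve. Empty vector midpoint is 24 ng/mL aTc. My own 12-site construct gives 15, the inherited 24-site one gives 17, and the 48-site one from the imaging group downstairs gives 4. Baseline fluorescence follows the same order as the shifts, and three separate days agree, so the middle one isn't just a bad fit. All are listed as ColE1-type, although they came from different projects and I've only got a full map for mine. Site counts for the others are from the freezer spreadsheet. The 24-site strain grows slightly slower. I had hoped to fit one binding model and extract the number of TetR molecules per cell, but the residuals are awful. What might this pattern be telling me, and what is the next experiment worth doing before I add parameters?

Your plasmids probably don't supply the number of effective sites per cell that their labels imply. The shifts are 9, 7 and 20 ng/mL, or about 0.75, 0.29 and 0.42 per listed site. My first suspect is copy number, which varies severalfold among ColE1-type origins, followed by shortened arrays, site context or different operator variants. The 24-site insert could be twelve two-operator tet promoters, which tend to sequester less TetR per site than bare operators even without a downstream gene, possibly because transcription initiation disturbs binding. The slower growth also hints at a different backbone or extra cargo.

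Sequence all three by long reads, using DNA from the strains you measured, look for -35 and -10 elements around the operators, and digest out the arrays to spot mixed lengths. Then measure plasmid copies per chromosome by qPCR under assay conditions, and replot shift against verified sites times copy number.

If they still disagree, move the arrays into your backbone, testing any promoter array against equally many bare, spaced operators. Even a good fit gives only an effective TetR abundance, since external aTc isn't free intracellular aTc.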